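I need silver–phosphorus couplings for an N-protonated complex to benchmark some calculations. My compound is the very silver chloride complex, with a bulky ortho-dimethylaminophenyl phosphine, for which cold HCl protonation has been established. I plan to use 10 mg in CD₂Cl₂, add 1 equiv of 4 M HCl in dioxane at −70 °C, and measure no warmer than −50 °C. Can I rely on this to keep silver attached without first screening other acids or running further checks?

Yes. For that complex in cold dichloromethane, HCl protonates nitrogen and the Ag–P bond survives. You need no acid screen. Triflic acid, the customary choice, protonates phosphorus and removes silver even at low temperature.

Cool the tube in dry ice/ethanol before adding the HCl, and precool the probe. Record ³¹P with proton decoupling. Conversion may be incomplete, so take the coupling from the new signal rather than from leftover starting complex. If that signal has no structure at −70 °C, move to −60 and then −50 °C to resolve a broad doublet. Keep your ceiling, as slow decomposition is reported above it. Unless the two silver isotopes are resolved, treat the splitting as an approximate average.

What remains open is the structure you should calculate. The shifts favor a zwitterion in which silver carries two chlorides, but the spectra do not count them.

Run the experiment as planned, and compare your coupling with calculations for both the dichloride zwitterion and the monochloride cation.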